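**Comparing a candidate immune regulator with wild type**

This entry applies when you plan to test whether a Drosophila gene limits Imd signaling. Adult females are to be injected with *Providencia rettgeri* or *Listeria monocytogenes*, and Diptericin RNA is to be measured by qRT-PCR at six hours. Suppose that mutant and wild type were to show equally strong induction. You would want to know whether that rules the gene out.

**Meaning.** It does not rule the gene out. After about 10,000 CFU of *P. rettgeri* or 1,500 CFU of *Listeria*, even flies lacking Pirk or Pickle show no extra *DiptA* or *DiptB* at six hours. Those transcripts may already be at their maximum. *Attacin D* (*AttD*) does rise further in these flies.

**Remedy.** Use *AttD* as the primary readout, and measure both Diptericins in the same cDNA. Include unchallenged flies of each genotype, normalize to a reference gene, and set infected wild type to one. Do not substitute *Defensin* after *P. rettgeri*, because its Toll input hides Pickle loss. Avoid switching to a mixture of heat-killed *E. coli* and *M. luteus*, where even *AttD* misses Pickle loss.

**Control.** Findings differ among laboratories, so check that *AttD* exceeds one in an infected *pirk* mutant at your own dose and time.

**Decision.** If no transcript reveals that control, change the time, dose or transcript and repeat. If the control works and your mutant also has excess *AttD*, treat the gene as a candidate negative regulator and confirm it by rescue or over a deficiency.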